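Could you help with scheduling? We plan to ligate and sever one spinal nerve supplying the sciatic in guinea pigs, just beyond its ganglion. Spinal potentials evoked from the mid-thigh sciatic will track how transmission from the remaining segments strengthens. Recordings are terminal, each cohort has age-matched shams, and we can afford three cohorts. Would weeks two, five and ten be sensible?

Most people would worry about the animals growing over ten weeks, but your age-matched shams cover that.

My concern is that the schedule treats a single lesion as permanent. Living neurons tend to rebuild severed peripheral axons, so the longer you wait, the more likely a supposedly silent pathway is to contribute. Your electrode would excite any returning axons along with the spared ones. Their contribution would grow over time and could pass for the very strengthening you hope to measure.

After L5 ligation and transection in rats, axons can grow around the intact tie. Some conduct from the sciatic nerve by two weeks, and they reach the paw by three to four. I can't promise the same in guinea pigs, but none of your dates can be presumed clear.

Measure from lesion to stimulating electrode and divide by 4 mm/day for a provisional earliest arrival. For 40 mm, that is ten days, so move the first cohort to about day four. Keep weeks five and ten, but book longer sessions. Inspect the ventral face of the ligature under magnification, since young regrowth is translucent. Record the potential, cut the freed stump and every new strand at the original lesion, and record again. Last, confirm that sciatic shocks evoke nothing in that segment's dorsal root.

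Use the later recording as your measure of spared transmission, but report both. In rats the second cut can nearly silence spontaneous firing in the injured root, so a smaller potential might reflect altered spinal excitability as well as lost input.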